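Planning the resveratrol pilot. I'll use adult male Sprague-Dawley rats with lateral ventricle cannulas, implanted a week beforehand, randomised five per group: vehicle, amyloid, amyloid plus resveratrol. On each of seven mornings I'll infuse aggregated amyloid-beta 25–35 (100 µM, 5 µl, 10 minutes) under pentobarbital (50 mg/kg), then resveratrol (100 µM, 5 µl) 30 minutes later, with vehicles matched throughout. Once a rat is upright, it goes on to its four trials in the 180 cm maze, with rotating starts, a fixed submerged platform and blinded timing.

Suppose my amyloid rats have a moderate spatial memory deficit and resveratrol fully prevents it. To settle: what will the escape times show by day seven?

Escape time reflects memory only if the rat can swim, attend to the cues and learn during the session. One concern is that cannulation and repeated infusions could impair coordination. To create a group difference, that damage would have to fall unevenly, yet all groups have the same surgery, a week of recovery and matched, slow infusions. Amyloid at this dose is unlikely to cause a substantial motor deficit, and swim speed would reveal one.

The anaesthetic is a much larger concern. Pentobarbital at 50 mg/kg keeps a rat down for roughly one to two hours, and righting returns while plenty of drug remains in the brain. Ataxia, sedation, impaired memory formation and often hypothermia persist well beyond that point, and swimming adds further cooling. Every training trial would therefore take place under a substantial barbiturate effect. Matching the dose does not rescue the comparison, because a moderate deficit can only be seen against controls that learn well. Some tolerance will develop over the week, but starting at the moment of righting largely defeats it, since the rats will simply enter the pool sooner, at a similar level of impairment.

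By day seven, escape times will most likely remain long and erratic in all three groups, with some improvement from practice but many trials near the cutoff. The expected pattern of fast vehicle and resveratrol rats against slower amyloid rats will probably be compressed or lost, even with full protection, and barely upright animals risk drowning. The infusions should instead be given to awake, habituated rats through the existing cannulas, or all seven should be completed before training begins a few days later. Swim speed and visible-platform trials can then confirm motor competence, and a probe trial can test spatial memory.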